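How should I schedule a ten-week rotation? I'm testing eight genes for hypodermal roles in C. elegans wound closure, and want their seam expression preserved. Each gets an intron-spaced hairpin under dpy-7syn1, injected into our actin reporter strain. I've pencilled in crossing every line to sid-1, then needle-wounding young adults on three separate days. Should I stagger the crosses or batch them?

Best answer: Much of this calendar goes on blocking movement that hasn't been measured. An open pathway doesn't always carry enough to matter, so guarding against it can cost time and gain nothing. Your crosses presume substantial silencing of the seam from the hypodermis. That may be a large overestimate, paid for with weeks you need for replicates.

With your promoter and hairpin design, hypodermal GFP can be strongly silenced while seam GFP shows no visible drop, even in transport-competent worms. No one knows why, and experience elsewhere is mixed, so schedule a test first. Stay with dpy-7syn1, as native dpy-7 is slightly active in dividing seam cells. Inject a GFP hairpin into a strain reporting both tissues, and compare young adult carriers and non-carriers at matched exposures. Book the crosses only if the seam dims and sid-1 restores it.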